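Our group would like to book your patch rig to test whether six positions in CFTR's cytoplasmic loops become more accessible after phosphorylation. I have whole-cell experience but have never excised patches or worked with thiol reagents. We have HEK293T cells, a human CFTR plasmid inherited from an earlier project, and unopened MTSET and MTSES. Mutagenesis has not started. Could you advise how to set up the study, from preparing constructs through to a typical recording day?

I would build and validate the constructs first, allowing roughly six to eight weeks, and book a few practice days meanwhile to learn inside-out patches on wild-type CFTR.

- Sequence the whole plasmid, since inherited CFTR clones can carry variants or rearrangements. Propagate it in a stable strain at 30 °C.
- Make the six mutants in Cys-less CFTR with V510A, because native cysteines react and V510A improves maturation. Don't rely on C832A alone, since MTSES can irreversibly inhibit it and MTSET can double or triple its current. These effects vary between setups, so test both reagents on whichever background you use. The unchanged background is your negative control.
- Cotransfect with GFP, give cells one or two days at 27 °C, and confirm that each mutant responds to PKA.
- Store the MTS reagents desiccated at -20 °C and warm them before opening. Make 100 mM stocks in water, keep them on ice, and dilute immediately before each application, since MTSET hydrolyzes within minutes in buffer.

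On a recording day, use symmetrical 150 mM NMDG chloride with 2 mM MgCl2 and 10 mM HEPES at pH 7.4, plus 1 mM EGTA in the bath. Seal with 2 to 4 MΩ pipettes, lift away to excise, and hold at -50 mV. If a vesicle forms, brief air exposure often opens it.

Activate to a plateau with 1 to 2 mM MgATP and about 100 nM PKA catalytic subunit. Wash out PKA, which is thiol sensitive, and any DTT. Apply 10 to 100 µM reagent, wash, and test reversal with 10 mM DTT. Remove ATP to estimate leak.

Unphosphorylated channels carry almost no current, so expose fresh patches for a set time in ATP, wash, activate, and measure how much response to a second application remains. Compare modification rate constants between states, aiming for five or six patches per condition.

Pilot the background and two mutants first. If a site shows no effect beyond the background's, try the other reagent, because modification can be functionally silent.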